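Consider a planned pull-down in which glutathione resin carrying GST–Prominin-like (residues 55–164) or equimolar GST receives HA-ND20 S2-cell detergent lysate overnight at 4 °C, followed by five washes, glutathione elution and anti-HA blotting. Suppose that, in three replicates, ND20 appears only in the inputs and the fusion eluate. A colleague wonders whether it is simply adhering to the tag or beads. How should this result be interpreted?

A GST pull-down recovers anything that holds on to the resin, the tag or the attached bait through the washes. The GST-only sample supplies the same resin and an equal molar amount of tag, with the same lysate and handling. If ND20 were adhering to either, it would appear in that eluate too. Its absence there in all three replicates, despite its presence in the inputs, answers the colleague's question.

The result shows that ND20 associates with Prominin-like residues 55–164 under these conditions. Because the ND20 comes from a lysate, that association may be direct or bridged by another cellular component.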